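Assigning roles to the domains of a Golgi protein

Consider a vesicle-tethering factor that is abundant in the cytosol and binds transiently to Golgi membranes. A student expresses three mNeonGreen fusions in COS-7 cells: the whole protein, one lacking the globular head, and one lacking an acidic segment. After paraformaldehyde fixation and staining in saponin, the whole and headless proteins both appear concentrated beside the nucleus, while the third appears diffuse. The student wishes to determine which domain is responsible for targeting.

The telling detail is that a protein with a large soluble pool was examined after permeabilization. Unbound molecules can escape from opened cells, so whatever remains on the Golgi dominates the image. The headless protein might retain only a small part of normal targeting and still resemble its parent.

The diffuse construct does not validate the assay. Two equally impaired proteins can look quite different once fixed, and fixatives or detergents can abolish authentic localization. Both appearances are therefore inconclusive until targeting has been measured in living cells.

Begin by expressing the fusions at comparable, approximately endogenous levels. Stain the Golgi with 1 µM BODIPY TR ceramide–BSA complex for 30 minutes at 37°C, wash, and allow a 30-minute chase. Acquire confocal images of the living cells at 37°C. Settings must preserve the dim cytosol, which can hold most of the signal, without saturating the Golgi.

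Next, threshold the ceramide channel alone to obtain a Golgi mask, beginning at its mean plus five standard deviations. Obtain cell boundaries using the mean of the protein channel. Examine the masks, correct the thresholds if necessary, and treat all images alike. For each background-corrected cell, calculate:

Percent targeted = 100 × (summed protein fluorescence in the Golgi mask) / (summed protein fluorescence in the whole cell).

Sample some 20–30 cells per construct over independent transfections. Interpret the values relative to wild type, whose share may be small, and to unfused mNeonGreen, which accounts for cytosol overlying the Golgi. A low value indicates inefficient targeting but does not exclude residual binding.

Finally, inactivate the endogenous factor and ask whether each construct sustains Golgi organization and secretion. Sedimentation with total membranes is no substitute, because mistargeted proteins may also pellet.

Laboratories disagree on the direction and extent of these distortions, and not every protein need show them. Establish how your own constructs behave by imaging each both alive and after processing.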